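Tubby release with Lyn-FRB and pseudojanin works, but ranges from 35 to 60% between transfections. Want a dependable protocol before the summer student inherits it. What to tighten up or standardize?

I'd tighten the anchor to enzyme ratio and the rules for choosing cells first, because the amount of pseudojanin reaching the membrane is the likeliest variable. Some of that spread is normal for a triple transfection, so the system probably isn't broken.

- Compare anchor, enzyme and Tubby at 1:1:1, 2:1:1 and 3:1:1 once, then freeze single-use aliquots of the best mix, made from midipreps. Keep Tubby dim, since excess reporter shields the lipid.
- Seed counted cells, transfect at 60 to 70% confluence, and image 20 to 24 hours later. Stay within a range of about ten passages.
- Choose cells before adding drug, using written intensity limits at fixed microscope settings. Require a clear Tubby rim and cytosolic enzyme, and avoid very bright pseudojanin cells, which can be partly depleted already.
- Keep single-use 1 mM rapamycin aliquots in DMSO at −20°C. Dilute to 2 µM in warm medium just before use and add an equal volume to the dish, so mixing is reproducible. Use disposable chambers, because rapamycin is hard to wash off.
- Fix the temperature and check it in the dish, since it affects the depletion rate.
- Record two minutes of baseline and eight of response with focus lock. Use one script to subtract background and report the fall in membrane to cytosol ratio over a fixed plateau window.

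Before rewriting anything, plot release against recruited pseudojanin for your existing cells. If all the days fall on one curve, expression explains the spread and the plateau gives you an intensity cutoff. If they're offset, look at temperature and drug delivery. Should expression remain troublesome, move to a single plasmid carrying anchor and enzyme, or a stable anchor line.

Have the student run three transfections alongside you, with about 15 cells each and a dead enzyme control. Set the acceptable range from those, and put pictures of good and rejected cells in the protocol.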